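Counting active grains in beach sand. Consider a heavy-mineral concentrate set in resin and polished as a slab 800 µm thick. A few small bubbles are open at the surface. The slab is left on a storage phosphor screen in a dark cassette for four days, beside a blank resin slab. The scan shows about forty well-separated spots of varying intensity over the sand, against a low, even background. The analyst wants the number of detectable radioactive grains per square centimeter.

Surface bubbles can create false hotspots when a section thicker than about 100 µm is measured in a high-voltage gas detector, probably because charge builds up and discharges there. With such an instrument, each spot's count rate must be checked for steadiness over time. This slab, however, was exposed to a phosphor screen, which stores energy passively with no applied field. The bubbles cannot discharge, and ordinary spot counting is appropriate.

Measure the mean background and its scatter over the blank, and check that the level between the sample's spots is similar. Choose a detection threshold high enough that the blank gives essentially no spots, and apply it across the whole slab. Count each distinct spot once, then divide by the exposed sample area. To identify the minerals responsible, align the scan with an elemental map.

Give the exposure time and threshold with the result. The figure describes grains detectable under those conditions, since weak or deeply buried grains may be missed and close neighbors may merge.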